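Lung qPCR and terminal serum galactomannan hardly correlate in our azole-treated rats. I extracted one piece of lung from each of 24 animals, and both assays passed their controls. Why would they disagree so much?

My best bet is the single piece of lung. Aspergillosis is patchy, so neighboring pieces can differ by orders of magnitude depending on whether you catch a lesion, while serum reflects the whole animal. Assay controls won't reveal that.

The assays also measure different things, especially under treatment. qPCR counts DNA from dead hyphae and ungerminated conidia as well as growing fungus, whereas serum galactomannan depends on growth, access to the blood and clearance. An azole can therefore lower antigen while DNA persists. Suspect this if the mismatches are mostly high qPCR with low galactomannan, particularly at higher doses.

There may also be too little measurable spread. With every animal treated, many values can sit near background, while very high indices saturate the reader. Plot log burden against galactomannan, marking dose and day of death, and use Spearman correlation. Rerun saturated sera diluted in negative rat serum. If you have untreated controls, good agreement among them would point toward a treatment effect.

The quickest direct test is to extract three or four separate pieces from each of about six rats, including the most discordant, if you have tissue left. If pieces from one rat vary nearly as much as the rats do, sampling is the problem. Add a spike before extraction and run a 1:10 template dilution, unless your controls already covered recovery and inhibition in each sample.

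Next time, weigh and homogenize the whole lung, or always the same side if you need histology. Bead beat duplicate aliquots and report conidial equivalents per lung as well as per gram, since edema changes the weight. Save some homogenate for galactomannan, too. If that tracks qPCR and serum doesn't, the difference probably lies in antigen reaching or leaving the blood.

If they still disagree, report them as separate endpoints, and use silver-stained sections to judge how much invasive disease remains.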